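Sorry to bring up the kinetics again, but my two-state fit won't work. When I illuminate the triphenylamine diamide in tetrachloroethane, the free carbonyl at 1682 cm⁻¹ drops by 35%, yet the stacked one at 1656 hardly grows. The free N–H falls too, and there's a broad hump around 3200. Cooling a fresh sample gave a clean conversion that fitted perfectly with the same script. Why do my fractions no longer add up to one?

Most likely light is making a third species that your fit doesn't include. Triarylamines photooxidise in chlorinated solvents, giving radical cations and often HCl. Your clean cooling run suggests the script is fine.

I'd consider these causes, in order:

- Oxidation drains both free bands without necessarily feeding 1656, and gives a broad N–H band near 3200. A few percent of radical cations could explain your loss, because they can alter the spectra of several times as many molecules, apparently by forming mixed-valence aggregates with neutral ones. Look for a green colour and absorption near 820 nm. A smaller light dose should limit it.
- Acid is protonating the amide, or chloride is binding its N–H. Either could give the 3200 hump, and chloride consumes free N–H without making a bonded carbonyl. Pass the solvent through basic alumina just before use, though light can generate more acid.
- Material is depositing outside the beam, or the cell is leaking. In that case the alkyl C–H bands will have fallen too, and you should dilute or reseal.

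Start with the data you have. Check the C–H areas, then subtract the free and stacked spectra from your cooling run, scaled as well as possible. A residual that keeps its shape and grows with exposure supports one extra component. A sharp band near 1566 cm⁻¹, probably your missing carbonyl, points towards oxidation. Positions may differ for your diamide, so check that it grows in step with the hump and the near infrared absorption.

Next, treat separate portions in the dark with a little one-electron oxidant such as magic blue, about one equivalent of tetrabutylammonium chloride, and a little anhydrous HCl. See which reproduces the residual, bearing in mind that more than one may contribute. Recovery of an illuminated sample with a mild reductant such as decamethylferrocene would support the radical, while no recovery with reductant or base suggests permanent photoproducts.

Then refit with three components, fixing the two known spectra and dropping the requirement that those two sum to one. If you can't calibrate the third, report free, stacked and unassigned fractions separately. The 35%, like the free N–H loss, is only an upper bound on new hydrogen bonding. Don't count the hump as bonded N–H or correct by subtracting an EPR radical percentage, which misses the affected neutral molecules. To claim stacking, you need growth near 3290 and 1656 beyond a dark control, backed by a structural method such as scattering.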